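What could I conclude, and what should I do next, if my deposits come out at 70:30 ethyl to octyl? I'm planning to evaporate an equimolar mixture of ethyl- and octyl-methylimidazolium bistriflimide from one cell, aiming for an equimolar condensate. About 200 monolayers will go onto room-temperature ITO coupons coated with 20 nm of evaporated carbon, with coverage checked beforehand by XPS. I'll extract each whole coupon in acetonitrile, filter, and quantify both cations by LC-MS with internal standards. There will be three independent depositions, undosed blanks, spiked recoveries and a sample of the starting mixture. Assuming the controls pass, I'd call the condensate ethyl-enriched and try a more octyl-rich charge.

To turn an equimolar deposit into 70:30, your handling would have to lose about 57% of the octyl cation while keeping all the ethyl. That is a useful yardstick for each step.

Carbon could preferentially hold the longer chain, but a thin evaporated coating should bind something like a monolayer, against the 200 you deposit. Exposed ITO is similarly limited, and you are checking coverage anyway. Both salts dissolve readily in acetonitrile, and substantial retention on the coupon or filter would show in recoveries taken through the procedure. Internal standards and the starting mixture address unequal electrospray response, while the blanks cover anything leached from the materials.

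The film may gather into droplets, and octyl chains will tend to enrich its outer surface. Either could mislead a surface measurement, but dissolving everything on the coupon makes the arrangement irrelevant. Your XPS comes before dosing, so it cannot damage the liquid. Neither salt evaporates appreciably at room temperature, so both should stay where they land, and any slight loss would favour removal of ethyl.

That leaves the heated cell, which distils the mixture as well as delivering it. These salts evaporate mainly as neutral ion pairs, and with a common anion there are no new salts to form by exchange. The ethyl salt is expected to be the more volatile, so enrichment of this size is plausible. Overheating can cause decomposition, but these bistriflimides can normally be evaporated intact under vacuum. Even if some occurred, the measured ratio of intact cations would still describe your deposit, although you could not attribute it wholly to volatility.

With passing controls and three agreeing depositions, I would conclude that the condensate is ethyl-enriched under those conditions and go ahead with the octyl-rich charge. Your result implies an effective relative volatility of about 2.3, so start at 30:70 ethyl to octyl, an estimate that assumes roughly ideal mixing. Keep the cell temperature unchanged and use a charge large compared with the amount evaporated, since preferential ethyl loss gradually shifts its composition.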